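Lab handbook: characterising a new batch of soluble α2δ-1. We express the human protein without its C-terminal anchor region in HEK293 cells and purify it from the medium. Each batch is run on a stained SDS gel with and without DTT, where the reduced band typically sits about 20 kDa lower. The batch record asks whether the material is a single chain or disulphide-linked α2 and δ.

Complete that field only after direct testing. Mostly uncleaved soluble α2δ-1 can show this drop, so neither its direction nor its size establishes processing.

1. Write down the loss expected from cleavage, about 11 kDa plus glycans for truncated δ. This is your yardstick.
2. Blot reduced and unreduced samples for δ or a C-terminal tag. Signal in the reduced main band identifies uncleaved protein, whereas an N-terminal tag stays there regardless.
3. Keep the 25 kDa region on the gel, because released, tagged δ runs there. A faint band beneath a strong main band suggests minor cleavage.
4. Incubate an aliquot in 10 mM DTT overnight at 4 °C. Desalt it and an untreated aliquot, then run linear-mode MALDI-TOF in sinapinic acid. Uncleaved protein keeps its mass. Compare the aliquots with each other, since sequence mass omits glycans.
5. If blot and mass conflict, repeat under denaturing conditions, because incomplete reduction can conceal cleavage.

Until then, record both apparent sizes and "probably mostly uncleaved, not yet tested". Neither test gives a precise percentage.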